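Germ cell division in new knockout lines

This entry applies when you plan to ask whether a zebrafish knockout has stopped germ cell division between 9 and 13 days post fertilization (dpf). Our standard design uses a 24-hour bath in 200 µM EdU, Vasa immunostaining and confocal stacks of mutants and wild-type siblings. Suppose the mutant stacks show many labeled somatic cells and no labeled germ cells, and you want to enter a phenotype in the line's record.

A hasty entry of "germ cells quiescent" could describe cells that are actively multiplying. EdU immersion can miss them in these larvae while labeling the soma well.

1. Look at the wild-type germ cells first. Somatic signal confirms only that EdU got in and the detection worked, so the positive control must be germ cells known to be multiplying.

2. Validate the bath in your own hands, because results differ between labs. Treat about ten wild types from 10 to 11 dpf, alongside vehicle-only siblings, and stain for EdU, Vasa and phospho-histone H3 (pHH3). The vehicle group shows whether exposure disturbs the germ cells.

3. Count germ cells in untreated fish of both genotypes at 8, 10, 12 and 14 dpf, through whole gonads in optical sections 5 µm apart. A wild-type rise from 10 to 12 dpf without germ cell labeling shows that the assay misses proliferation.

4. Do not count on a stronger bath. Germ cells may incorporate EdU poorly, but it is also possible that the exposure stalls their replication.

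5. Fix unexposed larvae in 4% paraformaldehyde overnight at 4°C. Stain for Vasa, and detect pHH3 with an HRP-conjugated secondary and tyramide. This reveals proliferation that EdU misses, although it does not measure S phase. Include a no-primary control to show amplified background.

6. Score the percentage of Vasa-positive cells with signal throughout the nucleus. Roughly half can be positive in wild types at 10 dpf, and far fewer at 8 dpf, so match ages closely. Report a relative index, never a division rate.

7. Choose the readout. If wild-type germ cells label reliably, keep EdU, reducing exposure if it lowers their pHH3 or numbers. If wild-type counts are flat and pHH3 is scarce, repeat at a stage with clear growth. If only soma labels while germ cells increase, record the phenotype from pHH3 and counts.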